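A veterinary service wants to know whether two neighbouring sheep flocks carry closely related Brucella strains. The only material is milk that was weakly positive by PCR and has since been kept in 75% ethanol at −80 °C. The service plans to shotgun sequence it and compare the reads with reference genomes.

Strain matching needs roughly 4,000 Brucella reads, and yield equals reads per million times depth in millions. Sheep genomes dwarf bacterial ones, so total extraction mostly buys sheep reads. Removing host DNA raises yield provided enough bacteria still shield theirs, which they can even after ethanol storage. Therefore pellet, remove the ethanol, resuspend in PBS and run HostZERO depletion before bead beating. Evidence for ethanol tolerance is thin, so first compare depleted and undepleted splits, including negative milk and kit blanks. Then sequence and choose the reference with the fewest SNPs per covered base.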